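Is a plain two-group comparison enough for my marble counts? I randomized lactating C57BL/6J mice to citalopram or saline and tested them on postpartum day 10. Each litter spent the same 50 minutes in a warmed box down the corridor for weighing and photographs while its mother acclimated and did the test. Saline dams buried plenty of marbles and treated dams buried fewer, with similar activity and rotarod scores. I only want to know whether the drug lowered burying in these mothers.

Yes, it is enough. The design to worry about is one where the litter stays in the test cage. Dams of this strain then bury around one marble out of 20, however familiar the cage, and even an effective drug has nothing to lower. Your pups were down the corridor throughout, and your saline group buried freely, so you do not have that problem.

Treat each dam as one observation and report the difference in means with a confidence interval. Welch's t-test is reasonable, or use a permutation test if the counts pile up at zero. Your motor measurements argue against sedation. In the methods, give the separation time and describe the measure as burying during pup separation, since it may not reflect baseline anxiety.

Your saline dams are also the right reference. Repeated low-dose citalopram can almost abolish burying in separated mothers yet leave nulliparous females unaffected, so nonlactating mice would be a poor substitute. You would need nulliparous groups and a state-by-drug interaction test only to claim that reproductive state changes the response.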